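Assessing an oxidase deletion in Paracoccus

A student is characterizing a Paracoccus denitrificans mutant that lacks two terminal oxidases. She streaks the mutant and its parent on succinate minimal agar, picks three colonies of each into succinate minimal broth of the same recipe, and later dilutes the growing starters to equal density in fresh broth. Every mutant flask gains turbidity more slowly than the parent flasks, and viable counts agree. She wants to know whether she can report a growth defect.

She can, after the ordinary calculation. Poor growth in broth is open to another explanation when the inoculum comes from a nutritionally different plate. Bordetella bronchiseptica with Cta1 as its sole oxidase, for example, fails to start in defined broth from blood agar, but grows well after a passage on the defined medium in solid form. Here the plates already had the recipe of the broth, and the measured flasks were seeded with cells growing in that broth. There was no change of nutrition for an intermediate plate to ease.

Plot the natural logarithm of OD600 against time for each flask, and fit a line to the exponential portion. The slope is the specific growth rate, and the doubling time is ln 2 divided by that slope. Compare the strains with each original colony counted as one replicate, and present the viable counts alongside.

The result should be reported as slower growth in succinate minimal broth under the aeration used. As with any deletion, complementation will test whether the missing genes are responsible.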